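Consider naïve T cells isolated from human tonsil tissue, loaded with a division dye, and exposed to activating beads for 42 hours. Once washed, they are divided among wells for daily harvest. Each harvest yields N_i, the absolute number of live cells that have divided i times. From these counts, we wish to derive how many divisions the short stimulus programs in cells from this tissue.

Each division doubles cells, so generation i represents C_i = N_i/2^i founders, giving mean division Σ(i × C_i)/ΣC_i. Its plateau reflects the initial program only if secreted IL-2 is blocked. Yet blockade causes death, shrinking ΣC_i until the ratio becomes unreliable.

We therefore need survival without extra division. Supplying about 30 U/mL IL-2 alongside anti-IL-2 and anti-CD25 provides this in naïve cells, even beyond the antibodies' neutralizing capacity. That step is empirical, so verify it for tonsil cells: compared with blockade alone, late ΣC_i should rise while well-measured means agree. Otherwise, adjust the dose.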